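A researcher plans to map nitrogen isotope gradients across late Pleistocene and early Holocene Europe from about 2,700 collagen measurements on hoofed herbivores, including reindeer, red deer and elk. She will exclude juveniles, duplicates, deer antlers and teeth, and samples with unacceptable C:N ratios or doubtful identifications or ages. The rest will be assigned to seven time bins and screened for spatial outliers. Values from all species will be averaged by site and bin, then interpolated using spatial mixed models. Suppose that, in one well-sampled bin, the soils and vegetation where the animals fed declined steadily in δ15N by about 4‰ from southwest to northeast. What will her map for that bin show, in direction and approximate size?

Let's follow the nitrogen from plant to bone. Herbivore collagen sits roughly 3–5‰ above the diet, averaged over years. If that step is similar across Europe, it raises the whole surface while preserving the 4‰ difference. Excluding juveniles, teeth and antlers removes much of the nursing and seasonal signal.

Now suppose the map came out wrong with every screen passed. We would look at the averaging across species, because a well-preserved, correctly dated reindeer can still differ from a red deer through eating lichen, and a cluster of reindeer sites would not be flagged as outliers. The bias is roughly the species offset multiplied by the change in that species' share across the map. An offset of 1‰ with a shift of half the assemblage gives 0.5‰. To erase our gradient, or create one as large, we would need about 4‰ with complete species replacement.

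That is a lot to ask. Offsets between these herbivores at the same place and time are more plausibly around 1–2‰, and vary with habitat because their diets are flexible and overlap. Much of the apparent difference between species reflects where they fed, which is the signal she wants. We might therefore get some steepening or flattening, probably within about 1‰, and she can check it at sites with several species.

We should also allow for smoothing. Animal movement and interpolation both soften local extremes, but a steady continental trend in a well-sampled bin is the kind of pattern that survives best, with most shrinkage at the edges.

We expect her map to show δ15N falling from southwest to northeast by close to 4‰, perhaps 3–4‰ after smoothing. Its absolute values will lie a few per mil above the vegetation, so that collagen might run, for illustration, from about 7‰ to about 3‰.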